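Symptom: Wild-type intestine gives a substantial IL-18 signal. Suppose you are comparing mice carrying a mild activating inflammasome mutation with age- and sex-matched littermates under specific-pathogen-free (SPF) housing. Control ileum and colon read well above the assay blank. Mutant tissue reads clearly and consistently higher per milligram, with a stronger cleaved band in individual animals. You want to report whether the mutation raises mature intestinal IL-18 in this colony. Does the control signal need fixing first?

No correction is needed. Colonized wild-type mice normally have intestinal IL-18, and that baseline depends on their microbiota.

Housing becomes a concern when whole tissue shows no clear genotype difference and someone concludes that the mutation cannot raise IL-18 there. In homozygous NLRC4 V341A mice, such a result can coexist with an excess under germ-free conditions, which nearly abolish the wild-type signal.

Here the mutants already stand clear of their colonized controls, and the blot confirms that the increase involves the mature form. SPF littermates are sufficient for a difference that is visible in SPF animals. Months of rederivation would be justified only if you also needed to claim that the increase is independent of microbes.

Subtract the assay blank as usual and keep the wild-type values as real biological measurements. Plot each mouse, give the genotype difference with its confidence interval for ileum and colon, and show the blot. Conclude that the mutation raises mature intestinal IL-18 under your SPF conditions.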